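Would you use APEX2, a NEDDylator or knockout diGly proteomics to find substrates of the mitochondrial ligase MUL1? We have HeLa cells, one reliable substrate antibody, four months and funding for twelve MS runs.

I'd use knockout diGly proteomics. It measures ubiquitination directly and is the likeliest to deliver within four months. APEX2 would mostly report outer membrane neighbours, while a NEDDylator could consume your time in construct optimisation.

Spend six weeks making and validating a MUL1 knockout pool with inducible wild-type or RING-dead (H319A) rescue. Use your antibody to choose the earliest induction time that gives substrate ubiquitination in a TUBE pulldown. Basal MUL1 activity can be low, so settle any stress treatment now.

Then run knockout, wild-type rescue and RING-dead rescue in triplicate, using DIA if available. Start with 2 to 5 mg of protein each, after four hours of 10 µM MG132, and alkylate with chloroacetamide because iodoacetamide can mimic diGly. Use one remaining run for a pilot and keep two for failures.

Prioritise sites that rise only with active MUL1 on proteins accessible to its cytosolic RING. Reserve the last month for testing about five tagged candidates by denaturing ubiquitin pulldown, checking inputs because abundance changes can masquerade as hits.

I'd switch to the NEDDylator only if you already had a working fusion, or as a follow-up if redundancy with MARCH5 masks substrates. If you build one, try short RING-free cytosolic fragments alongside the membrane-anchored version, which may express yet barely label, and choose by transfer to your known substrate.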